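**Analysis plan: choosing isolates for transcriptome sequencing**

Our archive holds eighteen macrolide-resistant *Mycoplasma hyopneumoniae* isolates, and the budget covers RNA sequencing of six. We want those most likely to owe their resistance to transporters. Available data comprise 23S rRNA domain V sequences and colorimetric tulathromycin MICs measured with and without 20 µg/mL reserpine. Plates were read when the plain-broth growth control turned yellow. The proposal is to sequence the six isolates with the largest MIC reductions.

The reserpine concentration determines whether this ranking is usable. Although customary elsewhere, 20 µg/mL inhibits growth of *M. hyopneumoniae*. Treated wells may therefore have been short of acid at reading time regardless of efflux, and the ranking could favor isolates that simply tolerate reserpine poorly. No established correction exists, so the paired MICs will be measured again before any RNA is prepared.

1. **Establish tolerance.** Each isolate, at about 10⁶ CFU/mL, will receive 0, 5, 10 and 20 µg/mL reserpine with matched solvent and no antibiotic. When the control turns, at roughly 48 hours, we will identify the highest concentration showing no delay. We expect to use 5 µg/mL, but its support comes from a single laboratory lineage. Failure at 5 will prompt lower doses, and 10 will not be presumed safe.

2. **Confirm by viable counts.** A susceptible strain and representative resistant isolates will be sampled onto drug-free agar every 24 hours for 96 hours. Treated and untreated curves must overlap.

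3. **Repeat the MIC pairs.** Independent runs will use the validated dose, with reserpine-only and solvent-only controls for every isolate. A delayed control invalidates that pair. If scheduling requires, plates at 5 µg/mL may run during validation and remain provisional until it passes.

4. **Calculate the shift.** Fold reduction equals MIC without reserpine divided by MIC with reserpine. Isolates reproducibly reaching fourfold will be eligible. The lower dose can still reveal reductions of several hundredfold.

5. **Select with genotype in view.** Large shifts without a target mutation take priority. Isolates altered at position 2058 (*E. coli* numbering) may shift only two- to fourfold despite apparent efflux. A target mutant with no shift will serve as a check against nonspecific inhibition.

Unselected isolates will not be labeled efflux-negative, since pump blockade may be partial. Reserpine acts on several pump families, and raised ABC or MATE expression will be reported as correlative evidence only.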